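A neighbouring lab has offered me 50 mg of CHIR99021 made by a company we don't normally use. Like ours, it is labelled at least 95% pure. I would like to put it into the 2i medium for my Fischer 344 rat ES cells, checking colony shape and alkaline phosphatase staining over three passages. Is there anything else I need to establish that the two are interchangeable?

You need chromosome counts. A different source of this inhibitor can turn half or more of rat ES cells aneuploid in that time while the cultures look healthy, and neither the label nor your stain measures chromosomes.

Leave your working cells in their proven product, and reserve some of it along with unexposed frozen stock. Split a single karyotyped, unexposed vial between your CHIR99021 and the gift, using 3 µM of either plus 0.5 µM PD0325901. After at least three passages at 48-hour intervals, karyotype about 55 metaphases per side, ideally blind, and log each supplier and lot. That should usually expose a 25-percentage-point fall in euploidy, though it won't explain one.

Calculate a 95% confidence interval for the difference. If it leaves the answer open, thaw again and score more spreads. If both sides are poor, check your stock, common reagents and slide preparation. Decline the gift if euploidy clearly falls, and accept it only if the cells meet your threshold and the interval excludes any drop you would find unacceptable.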